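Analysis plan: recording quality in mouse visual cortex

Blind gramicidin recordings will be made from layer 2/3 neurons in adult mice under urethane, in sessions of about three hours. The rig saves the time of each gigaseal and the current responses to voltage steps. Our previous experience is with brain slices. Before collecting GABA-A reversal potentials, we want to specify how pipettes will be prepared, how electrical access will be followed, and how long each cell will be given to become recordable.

Cortical patches that will be usable in vivo perforate within about 10 minutes of sealing, provided the gramicidin is warm, fresh, and at 80 μg/mL. Those still above 100 MΩ at that point reportedly never become usable. A slice-style wait of 30–60 minutes would therefore spend an extra 20–50 minutes on each failure, and a few failures could consume most of a session.

1. Just before recording, we will warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. We will vortex for 40 seconds, sonicate for 20 seconds, and back-fill.
2. A timer will start at the gigaseal, and responses to −10 mV steps will be logged every 30 seconds.
3. Series resistance (Rs, in MΩ) will be 10 divided by the peak transient in nA. We will average the estimates from the measured peak and an exponential fit extrapolated to step onset.
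4. Acquisition will begin when Rs plateaus below 100 MΩ. **If Rs exceeds 100 MΩ at 10 minutes, we will change pipettes**, even if it is drifting slowly downward.
5. A roughly twentyfold fall over minutes will be treated as normal. Rupture will be identified by an abrupt, sustained shift in GABA-A reversal from around −80 mV toward 0 mV. A deliberate final break-in should produce that shift in an intact patch.
6. Online compensation will stay off, since large current fluctuations can promote rupture. Offline, we will apply Vm = Vcommand − 0.9 × I × Rs.

The deadline comes from limited practical experience, so we will plot Rs against time for all early attempts. If most fail, we will first remake the solution. If successes bunch near 10 minutes, we will follow a few slow patches further and extend the limit only if they give usable recordings.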